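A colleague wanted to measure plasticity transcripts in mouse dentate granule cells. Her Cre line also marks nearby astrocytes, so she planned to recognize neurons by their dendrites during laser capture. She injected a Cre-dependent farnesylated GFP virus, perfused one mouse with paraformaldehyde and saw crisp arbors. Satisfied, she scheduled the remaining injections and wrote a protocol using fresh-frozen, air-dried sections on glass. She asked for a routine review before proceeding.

The reporter should change before more mice are injected. Farnesylated GFP looks excellent after fixation but becomes undetectable after the unfixed processing she proposes. Her pilot therefore says little about capture day. Cytosolic GFP would vanish as well, and a nuclear label would hide the dendrites she needs.

She should use Cre-dependent ChR2-YFP or eNpHR3.0-YFP. Direct attachment to a multipass transmembrane protein keeps the fluorophore visible in cell bodies and dendrites despite air-drying and dehydration. Versions separating the two with 2A or IRES are unsuitable. Since she studies plasticity, she should also consider whether a working channel or pump could shift her transcripts.

The evidence comes from her brain region and slide type but is qualitative, so the new pilot must follow the entire unfixed procedure:

1. Dilute the virus until roughly 10% of cells are labeled and individual arbors stand apart.
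2. Prepare sections 10–12 µm thick and allow five minutes of air-drying.
3. With the microscope ready, dehydrate through 75%, 95% and 100% ethanol, at 30 seconds per bath, and then xylene for one minute.
4. Trace dendrites to their somata at about 40× and capture quickly to limit bleaching.
5. Get each batch into lysis buffer within about an hour, and combine lysates on a single column.
6. Accumulate 100–300 somata per sample. At roughly 2–3 pg each, the RNA needs a low-input amplification kit before qPCR.
7. Verify neuronal and astrocyte markers, and compare reporter mRNA with separately collected unlabeled neighbors. About tenfold enrichment is realistic, since overlapping somata prevent perfect purity.
8. Reserve a pool of several thousand cells for measuring RNA integrity.

Had her driver marked only granule cells, somata would have sufficed. An existing soluble tdTomato or EGFP reporter would then deserve a pilot before any switch, with tissue embedded fresh and sections barely warmed onto precooled slides, kept frozen, and rushed through 70%, 95% and 100% ethanol and xylene.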